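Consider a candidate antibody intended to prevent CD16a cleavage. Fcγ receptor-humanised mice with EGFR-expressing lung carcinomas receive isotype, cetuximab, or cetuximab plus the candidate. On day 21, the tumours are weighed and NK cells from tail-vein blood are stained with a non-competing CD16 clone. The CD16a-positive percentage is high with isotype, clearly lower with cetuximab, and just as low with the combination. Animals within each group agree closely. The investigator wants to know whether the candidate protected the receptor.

The straightforward reading is correct: the candidate shows no protection at this dose and schedule.

Low CD16a can mislead when the cells come from within a tumour. NK cells and macrophages there may display less receptor despite effective treatment, probably because local signals alter its synthesis and internalisation. These cells, however, came from the tail vein. Circulating NK cells are the appropriate population, and cetuximab has produced the loss that a working blocker should prevent.

The analysis therefore proceeds as usual. For each animal, calculate 100 × CD16a⁺ NK cells / all NK cells, with NK cells defined independently of CD16 and positivity set by a fluorescence-minus-one control. Report the difference between isotype and cetuximab, followed by the difference between the combination and cetuximab, each with its confidence interval. A narrow interval around zero for the second difference rules out substantial rescue.

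To investigate the failure, stimulate NK cells with PMA, with and without the candidate. If it preserves surface CD16a and reduces soluble CD16a in that setting, examine dosing and exposure in the mice next.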